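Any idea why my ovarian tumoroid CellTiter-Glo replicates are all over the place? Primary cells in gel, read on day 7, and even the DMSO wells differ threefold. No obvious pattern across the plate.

Uneven seeding is the likeliest cause, since primary tumoroids settle quickly and a few large clumps can dominate a well's ATP. Compare brightfield images of your high and low DMSO wells. If they look different, suspect seeding or gel loss, and if they look alike, suspect lysis.

1. For even seeding, break the material into small fragments and pass it through a 70 or 100 µm strainer. Aim for a few hundred fragments per well in a 96-well plate, keep the mix cold, reverse pipette, and remix every column.

2. Incomplete lysis is common in gel. Use CellTiter-Glo 3D, bring the plate and reagent to room temperature, and add a volume equal to medium plus gel. Break up the gel by pipetting, shake for 5 minutes, and wait 25 minutes. Check that no intact tumoroids remain, then read equal, bubble-free volumes in a white plate.

3. Gel can be lost during feeding. Look for torn or missing domes, and switch to gentle half changes.

Before using more drug, run eight untreated wells on day 0 and eight on day 7. Early scatter with complete lysis confirms seeding, while scatter that appears later suggests gel loss or uneven outgrowth. Aim for a CV below 20%. If the sample stays patchy, use six replicates and normalise each to its imaged area before dosing.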